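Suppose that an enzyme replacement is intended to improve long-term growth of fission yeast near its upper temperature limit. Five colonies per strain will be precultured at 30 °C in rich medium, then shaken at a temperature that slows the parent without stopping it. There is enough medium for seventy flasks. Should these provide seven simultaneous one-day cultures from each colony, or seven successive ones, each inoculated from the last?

In the first design, every measurement closely follows a change of environment. Living things do not shed their previous state on entering an assay. Mice housed alone before and between sessions of watching others learn a fear, for example, later freeze less than group-housed observers given the same training, for unknown reasons.

Here the preculture is the housing. In budding yeast, a benefit at high temperature can remain hidden for two daily passages, perhaps because both strains inherit material made in the cool. The same delay is only a suspicion in fission yeast, but if it occurs, simultaneous flasks would all repeat a misleading tie, and a useful replacement would be abandoned.

Choose successive cultures, which also test the suspicion. Keep each colony as a separate lineage at the test temperature, measuring OD600 every 24 hours and restarting at 0.1 in fresh medium. Plot all seven passages: a delayed benefit should appear as a gap that opens and then persists across lineages. Make more medium and continue if either strain is still drifting. Once both are steady, compare lineage means from the last three passages by Welch's t-test.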